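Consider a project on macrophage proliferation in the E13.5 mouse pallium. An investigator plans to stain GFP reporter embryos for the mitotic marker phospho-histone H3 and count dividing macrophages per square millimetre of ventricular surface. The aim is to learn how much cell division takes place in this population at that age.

The cells to be counted sit on an exposed face of the tissue, where their recorded number depends heavily on preparation. Compared with living embryos, cryosections mounted on slides show a marked shortage of these macrophages, with some lying in the lumen or on the glass. Reporting a mitotic percentage instead is no sure escape, since dividing and resting cells need not be retained equally. Nor does it suffice to stain bare, unfrozen tissue free-floating, which preserves some regions and nearly empties others.

Density and position stay close to those in life when three measures are combined. First, the whole embryo is fixed overnight in 4% paraformaldehyde at 4°C. Second, the hemisphere is embedded in 1% agarose and cut into 500 µm slices with a vibratome. Third, each slice is re-embedded before staining. It is placed, in its original agarose, on a coverslip with 1 mm pillars at the corners, and more 1% agarose and another coverslip are gently added. When the gel is firm, the coverslips are removed. Fixation and cutting may account for much of the benefit, but the complete procedure is the default.

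The slice is then stained in its gel. A workable mixture is anti-GFP at 1:1000, anti-CD206 at 1:300 and anti-ZO-1 at 1:500, applied overnight at 4°C and followed by secondaries at 1:1000. The mitotic antibody needs its own titration. Even penetration cannot be taken for granted, so confirm labelling throughout the confocal depth being scored.

To monitor retention, count native GFP cells in a few re-embedded slices and revisit those fields after staining. Only a live comparison can expose uniform loss at earlier stages. Initial patchiness or a declining count means that dissection, fixation, cutting and the gel need attention. When coverage is even and counts are steady, divide the number of mitotic surface macrophages by the ZO-1-outlined area and report one value per embryo.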